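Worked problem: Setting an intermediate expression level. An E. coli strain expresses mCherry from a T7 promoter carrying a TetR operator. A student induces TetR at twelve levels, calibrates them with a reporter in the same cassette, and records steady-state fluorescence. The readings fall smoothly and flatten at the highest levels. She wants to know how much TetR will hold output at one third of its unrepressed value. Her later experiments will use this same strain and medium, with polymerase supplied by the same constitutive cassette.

Before fitting a repression curve, ask where its parameters will be used. Repressed T7 promoters retain a leak, δx, in which the drive x is polymerase level divided by the core's activation constant and δ depends on the repressor and operator arrangement. A fitted floor therefore misleads when it is carried to another core or polymerase level.

Here the core and polymerase supply never change. Drive is constant, so the leak is constant too, and an ordinary Hill curve with a fitted bottom is the right tool:

G = F + A/[1 + (R/K)^n].

F is the floor, A is the repressible amplitude, K is the TetR level that halves that amplitude, and n is the steepness. No polymerase titration or separate leak coefficient is needed.

The calculation has five steps.

1. Convert inducer concentrations to relative TetR levels, R, using the calibration. Check that R continues to increase across the flat end of the data, so that the plateau reflects the promoter and not saturation of the inducible cassette.
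2. Subtract the autofluorescence of reporter-free cells from every reading, and include a culture without TetR to anchor the top of the curve.
3. Fit F, A, K and n by least squares on log fluorescence, which gives low and high readings comparable weight. Inspect the residuals for systematic curvature.
4. Set the target to G* = (F + A)/3. Provided this exceeds F, invert the curve to obtain R* = K[A/(G* − F) − 1]^(1/n).
5. Read the inducer concentration corresponding to R* from the calibration, and confirm the setting in fresh cultures.

If the floor is small compared with the amplitude, the answer simplifies to approximately K × 2^(1/n). For a steepness of 2, that is about 1.4 times K. The student is interpolating within a curve measured under her working conditions, and she can use the result directly.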